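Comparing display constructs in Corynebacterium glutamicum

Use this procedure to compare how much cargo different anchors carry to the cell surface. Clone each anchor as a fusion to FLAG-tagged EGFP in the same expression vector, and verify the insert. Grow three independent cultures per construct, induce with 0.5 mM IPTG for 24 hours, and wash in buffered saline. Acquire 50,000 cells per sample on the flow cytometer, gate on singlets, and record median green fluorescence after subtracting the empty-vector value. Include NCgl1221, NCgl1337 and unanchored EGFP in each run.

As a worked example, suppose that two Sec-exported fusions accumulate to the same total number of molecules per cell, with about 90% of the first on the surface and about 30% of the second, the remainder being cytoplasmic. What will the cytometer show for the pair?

The thing to follow is which molecules actually give light. Your procedure records EGFP's own fluorescence from whole cells, and nothing in it uses the FLAG tag. The laser excites cytoplasmic and surface protein alike, so even if every molecule fluoresced equally, your two constructs would look the same despite a threefold difference in display. Subtracting the empty vector removes autofluorescence but leaves the internal EGFP signal.

The two pools are also unlikely to be equally bright. Sec exports proteins unfolded, and ordinary EGFP generally folds and matures poorly after that passage, whereas it folds well in the cytoplasm. Provided the retained fusion folds reasonably, any such loss penalises the better anchor. As a rough illustration, if a surface molecule averages half the brightness of a cytoplasmic one, the first construct gives 0.55 units and the second 0.85. At one fifth of the brightness they give 0.28 and 0.76, and if surface EGFP is completely dark they give 0.1 and 0.7. The exact penalty is unknown, but even a modest one puts the pair in the wrong order. The reference anchors cannot correct this, and bright unanchored EGFP would simply confirm that signal needs no display.

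I would therefore expect the second construct, with only 30% on the surface, to look brighter, plausibly by a few fold and up to about sevenfold on these assumptions. At best the pair would tie. To rank the anchors, stain intact, unpermeabilised cells with anti-FLAG carrying a far-red dye, exclude damaged cells with a viability stain, and use unanchored FLAG-EGFP as the negative control. That measures accessible cargo without requiring a mature chromophore. Confirm the leaders by protease shaving, since the envelope can hide tags. Superfolder GFP would reduce the folding problem, but its fluorescence still would not distinguish inside from outside.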